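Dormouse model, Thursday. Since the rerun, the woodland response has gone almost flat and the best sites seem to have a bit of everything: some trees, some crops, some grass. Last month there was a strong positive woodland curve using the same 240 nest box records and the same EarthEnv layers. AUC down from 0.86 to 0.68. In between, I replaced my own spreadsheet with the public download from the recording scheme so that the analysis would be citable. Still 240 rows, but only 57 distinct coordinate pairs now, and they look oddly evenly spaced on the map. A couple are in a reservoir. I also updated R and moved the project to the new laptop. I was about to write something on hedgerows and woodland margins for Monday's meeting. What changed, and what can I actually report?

The public download almost certainly has coarsened coordinates. My 240 records have collapsed onto 57 evenly spaced points, probably grid square centres, which explains the reservoir. I'm extracting land cover from places the boxes aren't, so the "bit of everything" is just ordinary countryside. It's no evidence for hedgerows or margins, which 1 km layers can't resolve anyway.

I'll check the download's precision or uncertainty column and the spacing between points, then run my old spreadsheet on the new laptop with the same background points and folds. If the woodland curve and an AUC near 0.86 return, that clears R and the move. If they don't, I'll compare package defaults and extracted values with last month's.

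The fix is to use my precise coordinates and ask the scheme for a citable full resolution extract, with locations withheld from publication. If I can only use the public version, I'll average the predictors over its grid squares, keep one record per square and accept a coarser question.

On Monday, provided it reproduces, I can report the positive woodland association and explain the rerun as a loss of location precision. I should add that boxes are mostly put up in woods, so the curve partly reflects where people look. Comparing occupied with empty boxes, with sites held out together for validation, would be the stronger test.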